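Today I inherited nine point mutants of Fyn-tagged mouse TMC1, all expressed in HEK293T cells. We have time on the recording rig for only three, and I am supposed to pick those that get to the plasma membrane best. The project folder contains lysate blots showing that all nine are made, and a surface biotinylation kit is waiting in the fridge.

The kit's bands arise when exposed extracellular amines react. Mouse TMC1 labels poorly even when delivered, probably because its lysines are inaccessible, so I could reject good mutants.

Instead, I will image mCherry fusions with EGFP-CAAX by confocal, beside surface-targeted and ER-retained controls. Each cell's score will be marker intensity where both channels exceed threshold, divided by all above-threshold marker intensity. I will trust only large differences across independent transfections, then confirm the leaders against the retained control on plasma membrane fraction blots normalized to Na/K-ATPase.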